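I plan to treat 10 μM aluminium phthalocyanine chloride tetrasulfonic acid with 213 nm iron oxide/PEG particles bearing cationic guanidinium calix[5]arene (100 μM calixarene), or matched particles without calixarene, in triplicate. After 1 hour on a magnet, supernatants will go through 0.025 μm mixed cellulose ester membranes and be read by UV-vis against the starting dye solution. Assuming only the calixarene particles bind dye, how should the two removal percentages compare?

The dye carries about four negative charges, and the guanidinium calixarene offers a strongly complementary cationic surface. At 100 μM calixarene to 10 μM dye, there is a tenfold excess of receptor and roughly a twelvefold excess of positive charge, so capacity should be ample even if some sites are inaccessible. The magnet collects the particles with their bound dye, and 25 nm pores will stop any remaining 213 nm particles from scattering light or carrying dye into the cuvette.

Because the reference is the starting solution, any dye retained by the membrane would count as removal. For that to obscure the comparison, the membrane would have to take up a large share of the free dye. Mixed cellulose ester binds proteins well, but its surface is negatively charged and has little attraction for a small, very water-soluble tetra-anion. The dye is also only about 1–2 nm across, and its axial ligand discourages stacking, so it will not be sieved out. Both sets pass through the same membrane type, and any minor loss would be visible in the control.

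The calixarene particles should therefore show much greater removal, probably approaching complete, with a nearly colorless filtrate and little absorbance near 675 nm. The matched particles should show removal close to zero, with a spectrum much like that of the starting solution.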